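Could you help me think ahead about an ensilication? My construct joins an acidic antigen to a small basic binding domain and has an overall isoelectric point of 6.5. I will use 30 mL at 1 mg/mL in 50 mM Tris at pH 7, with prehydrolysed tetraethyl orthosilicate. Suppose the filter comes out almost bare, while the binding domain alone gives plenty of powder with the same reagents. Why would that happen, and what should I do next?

An acidic protein can go almost entirely through the collection filter after ensilication in Tris, even when it carries a basic domain. The cause isn't settled, although weak attraction to negatively charged silica is one possibility.

My first choice would be 50 mM glycine at pH 7.4, which can bring capture of such a fusion close to complete. It may help silica grow, or its weak buffering may just let the pH drop.

Save your filtrate and assay it to locate the protein. Next, run both buffers in duplicate at 1 mL, with protein-free controls, adding precursor at 1:50 and measuring the pH. Centrifuge after an hour at 14,500 × g and wash with 200 µL of water. Quantify protein in each liquid against matching standards.

Skip magnesium, which can enlarge the pellet while missing most of the fusion. Reserve 20 mM calcium chloride in Tris as a fallback, though it is unproven at scale.

If glycine leaves least behind, scale it up at the same reaction pH once you have verified filter retention and activity after release.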